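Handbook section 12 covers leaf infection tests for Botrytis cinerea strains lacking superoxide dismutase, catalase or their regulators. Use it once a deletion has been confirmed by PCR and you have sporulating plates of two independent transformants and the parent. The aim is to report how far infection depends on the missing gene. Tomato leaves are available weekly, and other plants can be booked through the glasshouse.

1. Test all strains simultaneously on attached bean, Nicotiana benthamiana and Arabidopsis, besides tomato. Detached tomato conceals defects, and even the supposedly normal ap1 mutant is attenuated on most hosts.

2. Verify unstressed growth, germination and transformant agreement, because general sickness also shrinks lesions.

3. Use 100,000 ungerminated conidia/mL, since pregermination raises oxidant tolerance. Give bean and tomato 20 µL of Gamborg's B5 with 25 mM glucose. Give Arabidopsis B5 with 50 mM glucose and 0.3% agar. For N. benthamiana, place spore-bearing water-agar plugs over 10 µL of bean medium.

4. Complete three runs, with five plants per host and at least three inoculations per plant and strain, to capture variation.

5. At 48–60 hours, record lesion frequency and droplet-subtracted area relative to the parent's host-and-run mean. Fit strain, host and strain × host with run and plant, since pooling hides host-specific effects.

6. Divide mutant/parent on RBOHD activation-impaired Arabidopsis by mutant/parent on wild type, giving a confidence interval. Values above one show rescue beyond the parent's gain.

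7. Pilot new cultivars, attached and detached, because the host ranking is provisional.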